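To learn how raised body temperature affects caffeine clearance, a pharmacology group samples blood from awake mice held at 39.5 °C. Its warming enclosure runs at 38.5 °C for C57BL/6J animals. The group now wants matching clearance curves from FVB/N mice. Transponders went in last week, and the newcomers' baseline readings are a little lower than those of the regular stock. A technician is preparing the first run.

**1. What should the technician do first?**

Turn the enclosure down to about 33.5 °C and work upward with two or three undosed FVB/N mice. Strains can need settings about five degrees apart, so even 37.5 °C could overheat them. Unequal body temperatures would also confound the clearance comparison.

**2. Don't the lower baselines leave room for extra heat?**

No, because temperature at rest does not predict temperature under warming. C58/J mice start cooler than C57BL/6J, yet they reach 39.5 °C with the air at 33.5 °C and climb past 40 °C with it at 38.5 °C. These values come from one laboratory, so the FVB/N requirement must be measured directly.

**3. How is the final setting found?**

Check each mouse at five-minute intervals, relaxing to twenty once readings flatten. If they flatten below target, increase the heat by 0.5–1 °C. Reduce it as the warmest animal nears 40 °C. Under rules agreed with the veterinarian, take out and cool any mouse that is distressed or reaches 40.5 °C. Adopt the setting that keeps each animal at 39.5 ± 0.5 °C for the full sampling period.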